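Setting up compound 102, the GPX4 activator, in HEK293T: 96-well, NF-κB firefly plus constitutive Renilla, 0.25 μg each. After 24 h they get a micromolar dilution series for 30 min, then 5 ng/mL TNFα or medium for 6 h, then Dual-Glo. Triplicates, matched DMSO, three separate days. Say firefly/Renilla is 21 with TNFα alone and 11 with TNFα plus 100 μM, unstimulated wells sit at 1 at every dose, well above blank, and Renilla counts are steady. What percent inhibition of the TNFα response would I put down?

Let's start by separating the TNFα response from the baseline. TNFα alone takes the ratio from 1 to 21, so the induced signal is 20. With 100 μM compound it goes from 1 to 11, so the induced signal is 10.

Before we trust that, we should ask whether the compound is dimming the firefly reaction, since small molecules at 100 μM can inhibit luciferase or absorb its light. To turn 21 into 11, it would have to remove nearly half the firefly signal. Because the compound is in vast excess over the enzyme, we would expect about the same fractional loss in unstimulated wells, taking them from 1 to roughly 0.5. They stay at 1 at every dose, and they are far enough above blank for us to see such a fall. Stabilisation of luciferase by an inhibitor could offset some loss, but an exact cancellation across the whole series is unlikely.

We should also ask whether toxicity or a shifting denominator is responsible. Renilla would have to nearly double to produce this change alone, and its counts are steady. Cell loss large enough to halve the response should lower Renilla, and a general block on expression should disturb basal firefly too. Neither appears, and matched DMSO accounts for the solvent.

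So we put down 100 × [1 − (11 − 1)/(21 − 1)], which is 50% inhibition of the TNFα-induced NF-κB reporter response at 100 μM. Whether that inhibition runs through GPX4 is a separate question that doesn't alter the number.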